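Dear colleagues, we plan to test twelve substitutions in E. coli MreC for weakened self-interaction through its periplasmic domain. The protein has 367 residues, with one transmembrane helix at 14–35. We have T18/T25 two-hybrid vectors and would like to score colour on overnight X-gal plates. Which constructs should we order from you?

Overnight colour is an amplified outcome, and such outcomes can reach their maximum on a fraction of normal activity. Cells that lose most of the receptor US28, for instance, can still signal strongly, probably because a little receptor nearly saturates the pathway.

Full-length MreC fusions are similarly forgiving, perhaps because the membrane concentrates them or native partners bridge them. Weakened mutants can stay blue, and you would dismiss residues that matter.

Please order residues 33–367, without a signal peptide, so that the domain stays in the cytoplasm. We will attach T18 and T25 at the N-terminus and put each substitution in both. Confirm a strong wild-type signal against empty vectors, then compare mutants overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG. Immunoblot any negatives to exclude degradation.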